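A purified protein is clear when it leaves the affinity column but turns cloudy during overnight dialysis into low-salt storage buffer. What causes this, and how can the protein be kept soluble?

Most likely the salt has dropped too low. Salt screens attractions between protein molecules, so removing it lets them aggregate, especially near the isoelectric point (pI). Dialyse instead into buffer containing 150 to 300 mM NaCl and 5 to 10% glycerol, at least one pH unit from the pI.

Concentration may contribute, since affinity columns deliver a very concentrated peak. Dilute to about 1 mg/ml before dialysis. The protein may also have lost a stabilizing cofactor or reducing agent, so restore any cofactor and add 0.5 mM TCEP if it has free cysteines. If you used a nickel column, leached metal can cause aggregation as the imidazole leaves, which 1 mM EDTA in the eluate helps prevent, unless the protein needs metal.

For a quick diagnosis, add NaCl to 300 to 500 mM in a little of the cloudy sample. Clearing points to low salt, and you can probably rescue the batch that way. Otherwise, spin it down and measure soluble protein and activity, as plenty may remain.

Before the next preparation, leave small aliquots overnight at several salt concentrations and pH values, with and without additives. If none stays clear, try 50 mM each of arginine and glutamate. If a later step demands low salt, store the protein in higher salt and desalt just before use.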